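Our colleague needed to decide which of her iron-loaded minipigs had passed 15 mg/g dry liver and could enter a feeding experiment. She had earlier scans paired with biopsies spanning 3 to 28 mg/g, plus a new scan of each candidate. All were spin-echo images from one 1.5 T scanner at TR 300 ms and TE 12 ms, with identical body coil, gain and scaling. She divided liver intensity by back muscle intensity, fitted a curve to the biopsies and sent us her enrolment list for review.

This list may put animals near 15 mg/g on the wrong side of the cutoff. Dividing by muscle is meant to cancel scanner scaling, but her settings never changed. There was little to cancel, and every estimate now carries the muscle's own variability. At short TR and these iron levels, that can cost precision.

She should refit using the plain mean liver intensity, S, from a vessel-free region of about 10 × 10 mm on a central slice. The model is ln(biopsy iron) = a + b × S, and each candidate's estimate is exp(a + b × S). If pigs contributed repeatedly, she needs a random effect for animal and residual variance that changes with signal.

Evidence for dropping the reference is limited, so she should predict each biopsied pig from the others and compare percentage errors for both measures, especially near the cutoff. Muscle stays only if it lowers those errors. Once phantom records confirm that the scanner has not drifted, she can redraw the list and biopsy the borderline animals.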